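At 10 mM magnesium, the repair enzyme APE1 readily cuts DNA sites that lack a base, but barely cuts those with a peptide attached. At a hundredth of that magnesium and slightly acidic pH, it slowly cuts these too. Nobody knows why, but a single buffer would mislabel them as resistant.

In walking research, the divergence between similar strides is fitted over a time window. Vertical force reaches its plateau well before forward pressure position does, so a common window takes in the plateau of one and only part of the other's rise.

The mechanisms differ, but both procedures apply one setting to things with different working ranges.

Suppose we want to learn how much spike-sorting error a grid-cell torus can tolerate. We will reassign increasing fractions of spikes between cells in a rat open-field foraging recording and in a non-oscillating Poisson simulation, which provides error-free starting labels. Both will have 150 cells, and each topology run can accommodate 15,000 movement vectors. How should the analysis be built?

Both sources must pass through a selection step before being measured. Whichever it suits less will start at a disadvantage, easily mistaken for a property of the source. The datasets stand where the lesions or gait signals stood, and vector selection replaces the buffer or window.

Recorded tori are known to emerge in the most active vectors and largely vanish in random ones, while plain Poisson tori do the opposite. Random selection could thus make the recording seem ruined by sorting errors before any were added. Active selection could make the simulation seem fragile.

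Neither rule is neutral, including the random one. At every error level, starting from zero, analyse both datasets with the 15,000 most active vectors and with 15,000 random ones, keeping later steps identical. Because shared oscillations probably cause the reversal, add a simulation with one rhythmic multiplier on all rates, averaging one and using the recorded spectral peaks. Before errors are added, it should favour the same rule as the recording. Use about 20 repeats, and present both sets of tolerance curves as the main result.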